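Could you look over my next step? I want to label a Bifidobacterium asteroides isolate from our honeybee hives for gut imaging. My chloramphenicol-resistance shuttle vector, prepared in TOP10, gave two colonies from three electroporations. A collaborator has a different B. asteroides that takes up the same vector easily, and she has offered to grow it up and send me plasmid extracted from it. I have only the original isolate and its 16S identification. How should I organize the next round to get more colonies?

Start by retransforming your verified vector into dam⁻ dcm⁻ E. coli and making your main prep from that. TOP10 adds methylation of its own, and your collaborator's strain is not a safe substitute. Two isolates of one species can have different restriction systems, so her strain's marks might protect nothing and could leave you with fewer colonies than bare DNA would. Cutting by methylation-dependent enzymes is the suspected reason.

Few strains have been examined, so treat her prep as a candidate to test. Divide one batch of your cells among her plasmid, the unmethylated plasmid and a no-DNA control, with three cuvettes each. Use the same mass for both preps, such as 1 µg per 100 µL of cells. Divide each colony count by the micrograms added times the fraction plated, and switch to her material only if it wins in your isolate.

If both stay poor, consider making a donor from your own isolate. Put early stop codons in the restriction endonuclease genes whose sites occur in the vector, sparing the methyltransferase and specificity genes.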